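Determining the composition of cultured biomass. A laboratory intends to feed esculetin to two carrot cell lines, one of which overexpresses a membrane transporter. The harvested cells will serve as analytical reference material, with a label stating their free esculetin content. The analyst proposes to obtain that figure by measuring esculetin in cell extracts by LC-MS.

Measuring only the parent compound can mislead when the aim is to establish transport direction in cells that conjugate it. Fraxetin-fed tobacco cells overexpressing the exporter NtPDR3, for example, can contain extra free fraxetin despite retaining less overall. Such questions require conjugates and medium to be analysed too.

A content label makes no claim about direction. Free esculetin is the quantity requested, regardless of which processes determine it. The analyst should therefore filter, freeze and extract the cells, quantify the parent against an esculetin standard, and report the amount per gram.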